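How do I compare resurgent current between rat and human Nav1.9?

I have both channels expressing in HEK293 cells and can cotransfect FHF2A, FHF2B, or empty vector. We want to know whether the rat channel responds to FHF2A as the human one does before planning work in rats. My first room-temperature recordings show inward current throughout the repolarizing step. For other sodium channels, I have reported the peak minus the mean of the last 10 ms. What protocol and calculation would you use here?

Measure an early peak and drop the subtraction. In human Nav1.9, FHF-dependent resurgence crests at about 2 ms, whereas the end of the step contains a different current that develops over tens of milliseconds even without FHF. Subtracting it removes current that was not there at the crest. An unrestricted peak search may also land on it, so a species difference in slow current could pass for a difference in resurgence.

From a holding potential of −120 mV, apply +30 mV for 20 ms. Follow with 100 ms steps from +10 to −100 mV, spaced 5 mV apart. For each species, superimpose normalized FHF2A traces on FHF2B or vector traces and find the hump that the controls lack. For the human channel, expect it from −55 to at least −100 mV, with a maximum around −85 mV.

Next, set a fixed interval that begins after most of the control tail has gone and finishes before the slow current emerges. Beginning at 4 ms sacrifices roughly 20% of the peak at −70 mV, so go earlier if you can. Divide the largest leak-subtracted inward current in that interval by the transient peak near −30 mV, and multiply by 100. That is the number to compare.

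Then run 1 s repolarizations, in which resurgence should die away while the slow component stays. Plot the final amplitude against voltage and report it by itself. It is probably window current, although that rests on its voltage dependence. Check its shape against activation(V) × availability(V) × (V − Erev). Each channel and FHF combination needs its own curves, because A-type FHFs can move availability by about +10 mV.

If the rat channel shows no hump, try 1 mM intracellular A-type FHF N-terminal peptide, with the human channel alongside as a positive control. Navβ4 peptide at 200 µM is unsuitable because it fails in wild-type human Nav1.9.

These numbers describe the human channel in HEK293 cells at room temperature with fluoride inside. Verify the rat kinetics from your overlays before using one interval for both.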